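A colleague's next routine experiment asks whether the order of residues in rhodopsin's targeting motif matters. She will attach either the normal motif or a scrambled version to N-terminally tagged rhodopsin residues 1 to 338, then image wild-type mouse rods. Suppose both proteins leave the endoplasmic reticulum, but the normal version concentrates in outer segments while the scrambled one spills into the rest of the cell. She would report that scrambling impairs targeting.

Appending a motif to a truncation and reading its location is standard, but it can mislead when a flush cut removes the basic residue beside the last transmembrane helix. In wild-type mouse rods, that loss makes tailless rhodopsin's working motif look inactive.

Her constructs run through residue 338, retaining the lysine, helix 8 and ample native tail. Both the helix boundary and the motif's separation from the membrane are preserved, so her reading is sound. She should run the pair as designed and report that outcome as impaired targeting caused by scrambling.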